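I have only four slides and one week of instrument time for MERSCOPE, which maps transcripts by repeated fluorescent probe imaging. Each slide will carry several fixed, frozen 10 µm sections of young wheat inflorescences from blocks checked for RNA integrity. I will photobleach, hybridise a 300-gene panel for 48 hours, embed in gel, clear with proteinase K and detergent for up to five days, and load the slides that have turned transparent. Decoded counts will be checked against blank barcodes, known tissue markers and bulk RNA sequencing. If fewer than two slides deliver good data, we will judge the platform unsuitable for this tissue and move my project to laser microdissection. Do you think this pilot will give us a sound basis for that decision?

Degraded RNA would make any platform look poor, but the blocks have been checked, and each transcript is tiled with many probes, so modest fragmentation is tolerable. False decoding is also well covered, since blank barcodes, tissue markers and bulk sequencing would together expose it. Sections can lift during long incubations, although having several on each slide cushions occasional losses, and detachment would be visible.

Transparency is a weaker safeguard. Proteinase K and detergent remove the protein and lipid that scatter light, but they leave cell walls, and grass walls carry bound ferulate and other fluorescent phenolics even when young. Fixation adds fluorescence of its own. Bleaching can reduce that glow, but the walls themselves will remain and scatter light. Why, then, should we expect these sections to turn transparent at all? The instrument needs spots that stand out from background through just 10 µm of tissue, which is a different requirement from being invisible to the eye. Our rule could exclude every slide on appearance alone.

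Only experimental results in wheat speak to this, since the plan itself gives no way to predict the outcome. Young inflorescence sections commonly remain visible after days of clearing while still decoding well. The supporting evidence is modest, and imaging a slide with visible tissue would show whether ours behave likewise.

I am fairly sure the pilot cannot support the decision until that rule goes. Give the slides one day of digestion, hold them without proteinase K, and load them whether or not they look clear. Compare autofluorescence before and after a three to eight hour bleach and again on the run day, and confirm that DAPI-stained nuclei stand out. Then let the decoded data decide.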